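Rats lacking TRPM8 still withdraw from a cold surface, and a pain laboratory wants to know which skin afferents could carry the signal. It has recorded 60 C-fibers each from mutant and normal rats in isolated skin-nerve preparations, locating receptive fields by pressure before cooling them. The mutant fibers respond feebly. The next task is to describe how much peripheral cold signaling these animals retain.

Add a non-contact ice search in both rat genotypes, and reserve the pressure-located units for prevalence. The reason follows from how units enter the data.

If a class has frequency p, then n independent draws all miss it with probability (1 − p)^n, or approximately exp(−np). For p = 0.02 and n = 60, that is about 30%, even if every member responds to pressure. Setting the probability to 0.05 gives p ≈ 3/n, so an unseen class could reach 5%.

Pressure selects without regard to cold response strength. To catch rare, strong responders, screen several fibers at once with a stimulus that makes them conspicuous. Hence, pass ice slowly above the corium for each filament, avoiding touch so that firing reflects cooling. Fibers should start above their threshold temperature, so hold the bath at 33–35°C. Isolate each hit, rewarm it, cool it to about 7°C over a minute and test pressure.

Low incidence requires at least 100 mutant filaments, matched effort in controls and reporting as positives divided by filaments tested. Because selection now depends on response strength, pooling would inflate prevalence. Whether rats have such a class is uncertain until you search.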